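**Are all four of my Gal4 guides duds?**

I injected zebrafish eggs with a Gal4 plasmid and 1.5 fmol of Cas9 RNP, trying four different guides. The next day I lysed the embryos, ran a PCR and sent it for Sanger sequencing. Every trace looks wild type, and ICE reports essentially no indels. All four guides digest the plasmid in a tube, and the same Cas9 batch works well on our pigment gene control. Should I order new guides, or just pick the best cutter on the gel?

**Best answer**

Retest these guides using DNA from isolated nuclei. Your lysate includes cytoplasmic plasmid, which probably never gets edited and can swamp the nuclear copies that do. Your pigment gene is entirely nuclear, so it has no such background. I would not choose from the gel, because cutting in a tube predicts embryo editing poorly.

1. Put 10 pg of plasmid into the one-cell cytoplasm. Follow with about 3 fmol of RNP in the yolk, double your present dose. Use separate needles so the plasmid is not cut beforehand.
2. Dechorionate 20 embryos at 24 hours. From here through step 5, work on ice and spin at 4°C.
3. Wash three times in 1 mL of 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6. Grind with a micropestle in 20 µL of the same buffer.
4. Spin for 8 minutes at 10,000 × g, and save the supernatant separately.
5. Take up the pellet in 200 µL of buffer and layer 200 µL of 1 M sucrose in PBS underneath. Spin for 8 minutes at 5,000 × g, keep the pellet, and do this again. This is the part you must not skip.
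6. Make the pellet up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Give it 2–3 hours at 55°C with occasional mixing, then 10 minutes at 95°C.
7. Amplify about 600 bp with backbone primers, using 3 µL in a 30 µL PCR. Switch to TIDE, as ICE can miss weak editing.

This has not been widely tested, so clone your pigment target as a control. Expect its plasmid copy to be edited somewhat less than the genomic copy from the same nuclei. If only the genome changes, suspect leftover cytoplasm or too little RNP. Sequencing the supernatant tells you whether you enriched edited copies. Compare guides at one dose, and reduce it if they all max out.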